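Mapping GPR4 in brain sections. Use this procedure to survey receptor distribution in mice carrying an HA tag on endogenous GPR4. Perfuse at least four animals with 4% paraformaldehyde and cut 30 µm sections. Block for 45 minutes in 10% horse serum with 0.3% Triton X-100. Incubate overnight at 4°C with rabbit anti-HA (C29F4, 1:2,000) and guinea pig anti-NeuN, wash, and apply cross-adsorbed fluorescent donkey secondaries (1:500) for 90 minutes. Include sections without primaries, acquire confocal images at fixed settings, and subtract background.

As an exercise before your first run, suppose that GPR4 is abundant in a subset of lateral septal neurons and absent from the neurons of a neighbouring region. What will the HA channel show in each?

A misleading map with clean controls would most plausibly arise at the primary antibody step. Sections without primaries reveal autofluorescence and secondary binding, but cannot show whether anti-HA recognises a native brain component. Such binding would recur in every animal and survive background subtraction.

To change the answer, however, it would have to label neurons about as strongly as an abundant tagged receptor. C29F4 is a high-affinity monoclonal against an epitope foreign to the mouse, and it is used here at high dilution with serum blocking. Faint background is plausible, but convincing labelling of a whole neuronal population is unlikely. Its rabbit origin avoids detection of endogenous mouse IgG, and cross-adsorbed secondaries limit pickup of the guinea pig NeuN antibody. Untagged littermate sections would confirm specificity and are most useful for interpreting weak signals elsewhere.

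A second possibility is that real signal is assigned to the wrong cell. GPR4 is also expressed by vascular endothelium, so a region with negative neurons need not be blank. Confusion would require vessels to be indistinguishable from neuronal outlines, as might occasionally happen in a thick projection. In individual confocal planes, their tubular shape and lack of NeuN should separate them readily.

The HA channel should therefore show clear labelling of a subset of NeuN-positive lateral septal neurons, around and within their cell bodies and possibly along processes, with unlabelled neurons between them. Because the sections are permeabilised, this will include both surface and intracellular receptor. Neurons in the neighbouring region should remain near background, although labelled vessels or passing fibres may be visible among them. The procedure should reveal the supposed difference.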